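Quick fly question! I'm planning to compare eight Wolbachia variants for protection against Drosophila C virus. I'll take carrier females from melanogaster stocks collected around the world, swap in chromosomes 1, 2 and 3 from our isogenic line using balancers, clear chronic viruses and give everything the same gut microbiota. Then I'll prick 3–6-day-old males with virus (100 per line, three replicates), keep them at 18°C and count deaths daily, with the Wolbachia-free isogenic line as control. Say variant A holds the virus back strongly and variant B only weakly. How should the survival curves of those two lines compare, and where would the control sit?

If I imagine this ranking turning out wrong despite a well-behaved control, I look for something that travelled with each Wolbachia through the crosses. The major chromosomes are replaced, and the viruses and gut bacteria are standardized, but each line keeps its original mother's mitochondria. The Wolbachia-free isogenic line can't reveal their effect, since it carries only one mitochondrial type. The tiny fourth chromosome is also uncontrolled, though it has few genes and repeated crossing tends to replace it.

How much would that matter? To erase or reverse the ranking, mitochondrial differences would have to shift survival about as much as the gap between strong and weak protection. Melanogaster mitochondrial types are closely related, and although they can affect fitness and ageing, I would expect small effects on an acute infection in young males. Wolbachia can reduce DCV loads by orders of magnitude and delay death by days. Mitochondria might blur two nearly equal variants, but are unlikely to overturn this contrast. Tetracycline-cured versions of each line, after recovery and restoration of the gut flora, would settle any close comparison.

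I also wonder whether A could kill its own hosts, because strong protection often goes with high Wolbachia density and a shorter life. That cost generally appears in much older flies, however, and even the virulent wMelPop is greatly tempered at 18°C. It is unlikely to compete with viral deaths over the first two or three weeks.

So I expect the control curve to fall first, B to fall later, and A to fall last, with the longest median survival and possibly many flies still alive at the end. B should lie between the other two, close to the control if its protection is very weak. Keeping the infected flies at 18°C will slow the deaths, and the dose will determine how widely the curves separate, but the survival order should be A, then B, then control.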